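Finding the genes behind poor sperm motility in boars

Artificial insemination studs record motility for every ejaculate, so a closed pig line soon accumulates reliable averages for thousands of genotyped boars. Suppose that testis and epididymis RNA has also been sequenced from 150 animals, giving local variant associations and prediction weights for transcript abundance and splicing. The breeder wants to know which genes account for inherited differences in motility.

Wherever a locus fits recessive inheritance better, give S-PrediXcan and colocalization the recessive GWAS statistics, even though the weights were trained on dosage. Each allele copy can shift splicing while motility falls only with two copies, so both analyses can track one haplotype. An additive scan keeps only about a third of the chi-square signal of a fully recessive allele at frequency 0.2.

To obtain the statistics, fit mixed models with a genomic relationship matrix, coding genotypes as 0/1/2, 1/0/0 and 0/0/1. Minor allele and tested homozygote frequencies should exceed 0.5%. Take each variant's recessive result with the smaller P value, reversing the sign for 1/0/0, and supply these results unthresholded. Test expression and splicing with separate Bonferroni corrections. Around peaks with P < 5×10⁻⁸, require coloc.abf PP.H4 above 0.8, then confirm that conditioning on the best shared variant removes the peak.

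Gene P values are approximate and their calibration is untested, so look for inflation away from peaks. Retain additive statistics where they fit better.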